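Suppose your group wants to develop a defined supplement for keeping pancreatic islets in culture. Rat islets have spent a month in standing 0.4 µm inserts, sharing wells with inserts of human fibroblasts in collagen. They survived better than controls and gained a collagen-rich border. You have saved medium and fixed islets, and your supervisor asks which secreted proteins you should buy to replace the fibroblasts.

Before you order anything, notice what that shopping list assumes. It assumes that the medium carried the benefit. Yet fibroblasts can get into the insert next door within some three weeks and envelop what is there. That border could be their work, and a bottle of protein might never replace it. We don't know the route, and findings differ among labs, so you need to look in your own system.

Start with those fixed islets. Stain for a human-specific nuclear marker, paying particular attention to the border. Run the fibroblast gel as your positive control and unexposed islets as your negative. Count the wells with human cells on the islets, and ask whether the survival advantage remains without them. If rinsing might have removed a coating, repeat the culture and image before handling.

Next, feed fresh islets filtered conditioned medium. If that reproduces the benefit, you have good grounds to screen proteins. If it fails, unstable factors or two-way signaling are still possible, but you have not yet justified the purchase.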